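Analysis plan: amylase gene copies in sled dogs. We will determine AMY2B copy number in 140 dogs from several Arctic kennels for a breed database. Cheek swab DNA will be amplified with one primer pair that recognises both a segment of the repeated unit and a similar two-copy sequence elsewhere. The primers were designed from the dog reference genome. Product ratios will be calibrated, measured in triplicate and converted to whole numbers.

Each result will initially be recorded as an assay-specific count, such as "4 detected, 5 not excluded." These dogs may carry primer-site variants absent from the reference genome. A copy that fails to amplify lowers the count by exactly one while leaving triplicates in agreement. We do not know how common this is in dogs, so we will run two further ratio assays with non-overlapping primers and different reference loci, including on cleanly called animals. We will investigate consistent one-copy shortfalls before averaging, and mark entries confirmed only when independent markers agree.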